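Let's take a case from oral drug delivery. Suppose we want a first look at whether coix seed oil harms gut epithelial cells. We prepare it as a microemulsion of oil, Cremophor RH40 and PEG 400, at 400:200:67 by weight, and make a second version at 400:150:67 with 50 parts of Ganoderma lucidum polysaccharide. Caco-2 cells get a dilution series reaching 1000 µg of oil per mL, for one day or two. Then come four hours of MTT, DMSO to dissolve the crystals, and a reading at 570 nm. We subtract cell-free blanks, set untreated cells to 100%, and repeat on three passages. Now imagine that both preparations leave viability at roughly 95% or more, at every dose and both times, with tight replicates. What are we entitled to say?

Start with whether the oil reaches the cells. It could cream away or stick to plastic, but a fine, surfactant-rich dispersion should largely remain in the medium. At the top dose you also have 500 µg/mL Cremophor in the first preparation and 375 µg/mL in the second. Much of the oil may stay inside droplets, so the dose describes formulation applied, which is appropriate for a first look.

Next, MTT enters the cells and is reduced to formazan. Could something supply extra colour and hide cell loss? Polysaccharide preparations can have some reducing activity, and surfactant or lipid can alter dye handling and metabolism. To conceal, say, 30% killing, these would have to raise the signal per survivor by about 40%, and track the killing at each dose and both times. That is unlikely, especially when the polysaccharide-free version gives the same flat result. Blanks containing formulation would also remove any direct chemical reduction.

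The formazan must then survive removal of the medium and dissolve in DMSO. Some could partition into droplets and be discarded, or leave with detached cells. Those losses would lower the reading and mimic toxicity, so they cannot explain away your result. Little oil should remain to scatter light in the DMSO.

You are entitled to say that neither preparation appreciably reduced Caco-2 viability, as measured by MTT, at up to 1000 µg of oil per mL over 24 or 48 hours. That is a sound first indication that both formulations are well tolerated by these cells. It doesn't show a protective effect of the polysaccharide, since there was no harm to prevent, and barrier integrity and safety in the intact gut remain separate questions.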